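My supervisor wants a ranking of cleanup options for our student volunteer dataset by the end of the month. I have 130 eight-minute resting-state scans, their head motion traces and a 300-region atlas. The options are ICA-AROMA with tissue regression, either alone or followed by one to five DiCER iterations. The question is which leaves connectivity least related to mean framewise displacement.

Each score comes from a chain in which ICA starts at random, AROMA removes the components it flags, and DiCER fits the leftovers. A different start therefore changes everything downstream, with DiCER widening the differences. Having 130 students will not wash that out. Mean QC-FC might wander by about 0.1, although the evidence is too narrow to assume our spread.

So I need about ten independently seeded AROMA runs per student, with seeds saved, decompositions confirmed to differ and all other inputs frozen. From each, I will recompute tissue regression, all DiCER options, filtering and connectivity, keeping the repetitions apart.

For each option, I will tabulate the mean and range of both signed mean and median absolute QC-FC. If the standard error across runs, SD/√runs, rivals the gaps, I need more runs. Where one option falls within another's range, I will call their order run-dependent. A paired bootstrap of students will cover sampling error in the run-averaged differences.

I must also inspect distance dependence and retained signal each time, because more iterations may do harm.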